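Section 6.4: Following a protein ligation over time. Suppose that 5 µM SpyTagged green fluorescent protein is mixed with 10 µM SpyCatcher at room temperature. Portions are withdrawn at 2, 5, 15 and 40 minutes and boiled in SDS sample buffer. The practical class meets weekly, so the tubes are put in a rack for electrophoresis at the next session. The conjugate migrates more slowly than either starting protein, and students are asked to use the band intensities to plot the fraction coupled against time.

This timetable can exaggerate coupling, especially at early points. Boiling in SDS may not stop the reaction permanently, possibly because SpyCatcher refolds, and conjugate formed during the week survives reboiling. Instead, start separate reactions at staggered times so that all end together. Add SDS buffer, heat at 95 °C for five minutes, and begin electrophoresis immediately. Evidence for the effect is limited, so a class needing storage should first confirm that stored and freshly run aliquots of an incomplete reaction agree. Otherwise, stored samples give only upper bounds.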